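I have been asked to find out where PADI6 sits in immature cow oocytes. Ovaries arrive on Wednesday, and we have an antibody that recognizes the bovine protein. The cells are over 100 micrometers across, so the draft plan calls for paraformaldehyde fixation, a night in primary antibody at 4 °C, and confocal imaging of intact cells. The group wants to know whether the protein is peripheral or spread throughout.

The night in antibody worries me. In paraformaldehyde-fixed mouse oocytes, it gives lattice proteins a false cortical ring, possibly because incompletely fixed protein moves. Even a night in plain buffer beforehand does this, and extra detergent does not help. I need to control elapsed time.

On Wednesday I will fix fresh cells in 4% paraformaldehyde for 30 minutes, wash, and permeabilize in 0.5% Triton X-100 for 30 minutes. After three five-minute washes in PBS with 1% BSA and 0.5% normal serum, they go straight into primary for one hour at room temperature. Then I will wash, give an hour of secondary, wash, and mount.

The mouse evidence is limited, labs disagree, and cow oocytes might need longer. I will therefore leave some cells in buffer overnight before staining them identically. On unsaturated equatorial images, I will divide mean cortical by mean interior intensity, omitting the nucleus. If waiting raises that ratio, the artifact occurs here too. Any peripheral enrichment must also appear in sections before I report it.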